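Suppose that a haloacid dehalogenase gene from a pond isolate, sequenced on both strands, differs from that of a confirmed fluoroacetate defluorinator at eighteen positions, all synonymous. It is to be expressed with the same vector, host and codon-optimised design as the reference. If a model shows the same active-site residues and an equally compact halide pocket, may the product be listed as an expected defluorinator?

Sequencing error is the customary concern, but reading both strands addresses it.

The argument appears to infer a whole protein's behaviour from one matching part. Such inferences fail when differences elsewhere affect function. In these dehalogenases, outlying residues, notably at the C-terminus, influence specificity, and neither pocket compactness nor clade identifies defluorinators. Distinct homologs are therefore better ranked, provisionally, by a classifier trained on complete sequences of assayed enzymes.

That failure requires an amino acid difference somewhere, and synonymous substitutions supply none. This is the reference protein from its first residue to its last, and the model adds nothing to that identity. List it as an expected defluorinator and express it as planned.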